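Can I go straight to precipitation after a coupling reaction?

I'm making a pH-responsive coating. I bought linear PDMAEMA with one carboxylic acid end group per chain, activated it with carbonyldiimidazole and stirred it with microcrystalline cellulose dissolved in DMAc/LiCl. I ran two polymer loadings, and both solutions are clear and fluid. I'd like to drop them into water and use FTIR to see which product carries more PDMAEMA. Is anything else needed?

Accepted answer: You can precipitate directly. An earlier separation is needed when DMAEMA has been polymerized with a divinyl crosslinker in the cellulose solution. That can produce microscopic gel beads, which stay in the regenerated solid and add to its ester signal. You started with finished linear chains bearing one reactive end each, so they have no way to form such a network.

Add each solution to plenty of cool deionized water. Leave the solid soaking for roughly five days, with fresh water every second day, and then dry it to constant weight in a vacuum oven. Divide the absorbance at 1724 cm⁻¹ by that at 897 cm⁻¹, using the same baselines throughout. The larger value indicates more retained PDMAEMA per unit of cellulose.

Your main concern is uncoupled polymer, so continue washing until the ratio is steady. A control without carbonyldiimidazole will show roughly how much stays behind through entanglement alone, which the ester band cannot distinguish from bonding.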